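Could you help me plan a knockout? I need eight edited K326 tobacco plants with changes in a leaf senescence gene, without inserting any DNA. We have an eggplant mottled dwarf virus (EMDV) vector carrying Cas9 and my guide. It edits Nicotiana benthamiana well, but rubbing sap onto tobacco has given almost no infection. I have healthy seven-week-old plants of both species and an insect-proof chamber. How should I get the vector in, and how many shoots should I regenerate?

Graft N. benthamiana onto a tobacco rootstock. Putting tobacco on top seems sensible because growing shoots import phloem contents, but expect roughly three times more editing with tobacco underneath, probably because it becomes more thoroughly infected. The evidence is limited, so a few reversed grafts make a useful check.

Decapitate the tobacco, keeping several leaves and their buds, and insert a wedge of healthy N. benthamiana into the split stem. Wrap it and let it heal for seven days, then rub fresh infected sap onto two scion leaves. Tobacco side shoots should show symptoms about four weeks later. Wait another week, sequence both homeologs from young symptomatic leaves, and regenerate the best tissue without selection.

Expect the fraction of edited plants to be only about half the leaf indel frequency, apparently because infected cells regenerate poorly. If your leaves read 50%, you need 8 / 0.25 = 32 shoots on average, so raise about 45. Complete knockouts will take more. Genotype each plant, test for virus by RT-PCR, and confirm inheritance after selfing.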